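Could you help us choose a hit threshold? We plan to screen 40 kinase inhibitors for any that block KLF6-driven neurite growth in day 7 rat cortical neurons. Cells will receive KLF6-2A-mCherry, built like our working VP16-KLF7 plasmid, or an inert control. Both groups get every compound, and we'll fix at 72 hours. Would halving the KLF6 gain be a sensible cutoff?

Most people would ask about compounds that stunt all neurons, but your treated controls will reveal those. I'd look instead at the gain you intend to halve. It comes from a modified protein whose activity is vouched for only by a relative. Even close relatives can respond differently to the same modification, and when the starting response shrinks, every threshold defined as a fraction of it sinks towards the noise.

Untagged KLF6 adds about 40% to neurite length at this age, so your cutoff would be a drop of some 20 percentage points. With the linked reporter, you might have only a third of that to detect. Real blockers would be hard to tell from scatter, and you could discard the very kinases you're looking for.

The specific trouble is that KLF6-2A-mCherry can lose most of the growth effect, although VP16-KLF7 works in that design. The size of the loss is approximate and its cause unknown, so neither red cells nor a correct western band would reassure me.

Run the screen with untagged KLF6, ending at its own stop codon. Co-transfect one part EGFP plasmid with four parts KLF6 or EBFP control plasmid, at equal total DNA, and confirm elevated KLF6 in green cells by staining. Before adding inhibitors, trace at least 200 green neurons per condition in vehicle, using at least three litters. Keep your cutoff if half of that gain stands well clear of the variation between cultures.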